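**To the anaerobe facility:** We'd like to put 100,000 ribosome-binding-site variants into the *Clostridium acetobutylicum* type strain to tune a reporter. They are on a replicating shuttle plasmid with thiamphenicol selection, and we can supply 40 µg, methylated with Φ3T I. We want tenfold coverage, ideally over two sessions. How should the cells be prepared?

**Reply:** In your job every independent transformant counts. Methods meant to deliver a few clones can hide very poor uptake, and the growth stage of the recipients may be one reason. The classic harvest near OD600 1 might give only 80,000 transformants from all your DNA, leaving many variants untested.

We suggest harvesting at OD600 0.2–0.25 and making up the cell number with about five times the usual culture. For each session, we'd wash the cells from 320 mL twice in cold anaerobic sucrose-phosphate buffer, resuspend in 1.6 mL and add DMSO to 10%. Each 590 µL gets 10 µg of DNA and at least four hours of recovery.

This can improve yield by three orders of magnitude, though the reason is unproven and other labs report mixed results. Aliquots reportedly keep at −80°C, so please send a control plasmid, and we'll test fresh and thawed cells before using your library.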